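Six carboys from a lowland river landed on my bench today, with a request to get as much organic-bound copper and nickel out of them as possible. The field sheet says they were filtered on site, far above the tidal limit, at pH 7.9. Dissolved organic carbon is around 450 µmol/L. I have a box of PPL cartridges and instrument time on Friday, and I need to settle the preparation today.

My instinct is to load them untouched, since acid pulls metals off ligands. But an intact complex is useless to me if it runs through the cartridge, as most charged ones will. At pH 2, the protonated organic matter sticks about four times better. Even with copper per carbon halved, I should collect twice as much, and nickel should gain nearly as well. Halfway down an estuary, neither would benefit. So I will add clean HCl to pH 2 before loading, keeping some untreated replicates to confirm these approximate gains here.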